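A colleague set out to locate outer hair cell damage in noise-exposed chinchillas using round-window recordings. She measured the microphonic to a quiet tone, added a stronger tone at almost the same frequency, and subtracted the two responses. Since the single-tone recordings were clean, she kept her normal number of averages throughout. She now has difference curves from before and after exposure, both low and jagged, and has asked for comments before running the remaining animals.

Change the tone spacing before using another animal. The stronger tone, the suppressor, currently removes contributions from the quiet probe's traveling-wave peak. Those currents differ so much in phase that they largely cancel at the round window even in a healthy ear. Near 4 kHz, the difference should lie about 18 dB below the single-tone response. Her baseline may already be at the noise floor, leaving no room to see a loss.

I recommend the following procedure.

1. Put the suppressor at the frequency of the place under examination, and divide by 2.1 to get the probe frequency. Probe-driven currents at that place then add nearly in phase, giving a difference only about 8 dB down.
2. Deliver a 30 dB SPL probe and a 55 dB SPL suppressor through separate speakers. Resist turning up the suppressor, which may blur localization and conceal gain loss.
3. At the probe frequency, subtract the complex two-tone response from the complex probe-alone response.
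4. For a difference D dB down, multiply the normal averages per condition by 2 × 10^(D/10). With independent noise, restoring her usual signal quality takes about 13-fold averaging, compared with 125-fold for her original design. Refine D at several adjacent frequencies.
5. Estimate noise as half the difference between duplicates. Keep baselines that clear it by 6 dB and repeat within about 5 dB. Her existing data should face the same test.
6. Sweep with the ratio fixed and plot exposure-related changes against suppressor frequency. Using probe frequency would misplace the lesion by about an octave.
7. Examine phase for probes under about 2 kHz, where steep slopes suggest a neural contribution.

Her original spacing can detect damage if averaged sufficiently. Support for the expected sizes is narrow and does not extend to apical lesions, so she should confirm that a second ratio and compound action potential threshold shifts point to the same place.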